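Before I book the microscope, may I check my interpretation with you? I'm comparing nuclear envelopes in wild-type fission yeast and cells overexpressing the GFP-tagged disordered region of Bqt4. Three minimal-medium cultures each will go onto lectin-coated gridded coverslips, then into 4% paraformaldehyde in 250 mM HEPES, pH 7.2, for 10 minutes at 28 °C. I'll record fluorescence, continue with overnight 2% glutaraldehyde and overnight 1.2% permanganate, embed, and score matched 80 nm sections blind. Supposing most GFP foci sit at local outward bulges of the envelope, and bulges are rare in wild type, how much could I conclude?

My first thought is whether fixation could make the bulges. Aldehydes act over a finite time and can distort membranes, and permanganate and dehydration can add shrinkage. But wild type goes through the same steps, so a general artefact should appear there too. To explain this result, processing would have to deform the envelope selectively in overexpressing cells, at the very sites holding the GFP. That isn't impossible, but it would itself imply a locally altered envelope, and the walled cells and prompt fixation make existing deformations the simpler explanation. Collapse of bulges would tend to hide the association. I'd be cautious about their exact dimensions, but I wouldn't doubt the pattern on these grounds.

I also wonder about the matching, because an 80 nm section is much thinner than the optical depth of a focus. Chance overlap would matter if bulges covered much of the envelope, or if wild-type nuclei were sampled much less thoroughly. With local bulges and comparable sections scored blind, neither seems likely to produce the result. Recording fluorescence after the first fixation also limits movement between the two images, and missing the right plane would mostly lose true matches.

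Then I ask what the comparison attributes the effect to. The strains differ by the whole overexpressed fusion, so it doesn't separate the disordered region from its tag or its abundance. GFP alone is unlikely to bulge the envelope, though a similarly expressed nuclear GFP control would strengthen that attribution.

So I'd book the microscope. With that result, I'd conclude that overexpressing the GFP-tagged Bqt4 disordered region induces local outward deformations of the nuclear envelope, and that the fusion accumulates at those sites. I wouldn't yet claim that it bends the membrane directly, that the foci are phase-separated, or that Bqt4 does this at normal levels.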